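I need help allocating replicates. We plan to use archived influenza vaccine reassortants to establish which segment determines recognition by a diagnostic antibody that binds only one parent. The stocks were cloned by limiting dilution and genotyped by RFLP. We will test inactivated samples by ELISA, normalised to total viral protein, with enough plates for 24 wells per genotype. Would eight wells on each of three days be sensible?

Unequal antigen loading would be most people's worry, but your normalisation covers it. Notice instead that all the wells for a genotype descend from one incompletely characterised source. Dilution may admit several founders, and sparse markers may miss the extras, so every repeat inherits the same error.

A stock labelled with the unrecognised parent's segment could contain the recognised version and give a reproducible signal. You might then assign binding to another segment.

Such reassortants can contain both versions at levels ordinary sequencing picks up, probably through seeding by several particles. They also often have amino acid substitutions, which could alter an epitope.

Schedule sequencing first, covering every segment of the ELISA passage and both parents, and inspect the traces for double peaks and substitutions. Allow time to plaque-purify again and genotype the subclones. Then divide your 24 wells among two independently derived reassortants, three subclones each, in duplicate on two days. Attribute recognition to a segment only if it follows that segment throughout.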